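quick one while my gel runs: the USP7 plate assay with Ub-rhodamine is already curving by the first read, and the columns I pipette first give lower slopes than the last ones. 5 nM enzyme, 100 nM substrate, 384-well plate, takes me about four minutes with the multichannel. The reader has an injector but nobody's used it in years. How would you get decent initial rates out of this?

Use much less enzyme, probably around 0.1 to 0.5 nM. At 5 nM, USP7 can consume much of your substrate during four minutes of pipetting, so the first columns look slower because they're closest to finishing when you start reading.

1. Run a twofold enzyme series from 2 nM down to about 0.03 nM with 100 nM substrate. Choose a concentration that stays linear for 15 to 20 minutes, in the range where doubling the enzyme doubles the slope.
2. Dilute the enzyme just before use in buffer with 0.01% Tween-20, about 0.1 mg/mL BSA and 1 to 2 mM fresh DTT, since dilute USP7 is easily lost to plastic and oxidation.
3. Include no-enzyme wells for background and a few with 5 nM enzyme for complete cleavage. Set the gain on the latter, and fit only the first 10% or so of conversion.
4. Bring everything to reading temperature and have the protocol ready, at about 485 nm excitation and 535 nm emission. Add substrate last, beside the reader, shake briefly and read every 20 to 30 seconds.
5. Put identical controls in the first and last columns. Matching slopes tell you that the delay no longer matters.

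If you need the higher enzyme concentration, start and read one or two columns at a time. I'd only revive the injector if you need the first few seconds, as its dead volume wastes substrate. Flush it well and check delivery with a fluorescent dye first.

Should the traces still bend at low enzyme, add fresh USP7 to a flattened well. A renewed rise means the enzyme was dying, so revisit the carrier and reductant, while no rise means the substrate is spent. Today's plate gives you a quick check too, because early columns that start higher and reach the same plateau confirm depletion.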